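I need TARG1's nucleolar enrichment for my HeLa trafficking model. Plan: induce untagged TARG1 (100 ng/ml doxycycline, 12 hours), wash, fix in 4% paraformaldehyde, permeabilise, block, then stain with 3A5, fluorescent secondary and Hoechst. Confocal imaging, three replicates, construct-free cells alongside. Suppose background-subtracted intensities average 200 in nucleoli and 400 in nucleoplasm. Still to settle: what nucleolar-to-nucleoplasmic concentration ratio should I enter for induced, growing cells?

Dividing 200 by 400 gives me 0.5, but that is a concentration ratio only if a TARG1 molecule is equally likely to be retained and stained in both compartments.

My main concern is antibody access after fixation. The nucleolus is a dense mass of RNA and protein, and paraformaldehyde crosslinks it into a mesh that primary and secondary antibodies often penetrate poorly. Even abundant nucleolar proteins can stain as a rim around a dark centre, especially when overexpression lets the outer layer capture the antibody. TARG1 binds RNA and associates with nucleoli, so it is a strong candidate for this, and its binding partners could also mask the 3A5 epitope. Detection need only be twofold worse in nucleoli to make an even distribution read as 0.5, and fourfold worse to disguise twofold enrichment. Both are quite plausible.

I also consider whether this small, mobile protein could redistribute or escape during washing and fixation. That could add error, though I suspect it matters less than access. Construct-free cells check background and specificity, but reveal neither problem.

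I would not enter 0.5. It probably underestimates the true ratio, and the nucleoli may well be enriched, but these data cannot supply a correction factor. I would measure fluorescently tagged TARG1 in live, growing cells at comparable expression, ideally checking tags at either end, and use that ratio. Fixing those cells and comparing tag fluorescence with 3A5 staining would then separate redistribution from poor detection. Until then, I would leave the parameter free, including values above 1.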